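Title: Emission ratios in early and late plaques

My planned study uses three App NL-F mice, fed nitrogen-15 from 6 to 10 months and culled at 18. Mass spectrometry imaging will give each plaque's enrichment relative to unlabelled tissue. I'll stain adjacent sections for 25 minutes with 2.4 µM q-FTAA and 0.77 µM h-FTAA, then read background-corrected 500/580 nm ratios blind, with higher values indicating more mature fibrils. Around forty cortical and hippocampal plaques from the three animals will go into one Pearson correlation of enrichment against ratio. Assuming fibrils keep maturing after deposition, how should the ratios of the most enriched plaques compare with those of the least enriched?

Your two readouts respond to different things. Enrichment reports when a plaque's peptide was made. Deposition in these mice begins at around 9 months, near the end of your pulse, so the earliest plaques incorporate heavily labelled amyloid-beta, while those forming during the long chase incorporate progressively less. The dye ratio reports fibril packing: q-FTAA favours mature, compact fibrils and emits near 500 nm, while h-FTAA also binds less mature assemblies and contributes the longer-wavelength emission.

Could pooling produce a correlation if no maturation occurred? It could if the mouse with the most label also happened to stain bluest, giving three offset clouds with no slope inside any of them. However, those offsets would have to rival the differences among plaques. Each mouse should contain plaques ranging from strongly labelled to nearly unlabelled, whereas a shared feeding schedule should give much smaller differences between animals. A common staining protocol and a background-corrected ratio also remove much of the brightness variation. Pooling is therefore unlikely to create or reverse the trend, and colouring the points by mouse will show whether it holds within each.

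The other consideration is that adjacent sections cut different parts of a plaque. A grazing cut samples younger, looser material, and later growth dilutes the label in an old core. These effects will add scatter, but reversing the relationship would require older plaques to be routinely sampled at their edges and younger ones at their centres, which is improbable. Matching core to core keeps this small.

You should expect the most enriched plaques to have higher 500/580 nm ratios than the least enriched, giving a positive correlation. They were deposited first and have had up to about nine months to mature. If age made no difference to fibril structure, you would instead expect an approximately flat relationship within each mouse.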